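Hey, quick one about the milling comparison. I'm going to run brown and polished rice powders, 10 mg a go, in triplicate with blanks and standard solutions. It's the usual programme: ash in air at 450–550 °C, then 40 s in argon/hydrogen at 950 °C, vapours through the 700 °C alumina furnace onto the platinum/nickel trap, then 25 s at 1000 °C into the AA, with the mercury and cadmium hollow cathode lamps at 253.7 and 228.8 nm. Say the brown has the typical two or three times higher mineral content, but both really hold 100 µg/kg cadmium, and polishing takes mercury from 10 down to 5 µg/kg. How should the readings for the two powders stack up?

I'll start with the amounts. Each 10 mg portion holds 1 ng of cadmium, while mercury is 0.10 ng in the brown rice and 0.05 ng in the polished.

Could the extra minerals hold back cadmium? I estimate roughly 0.15 mg of ash from brown rice and 0.05 mg from polished, mainly potassium and magnesium phosphates. Both are tiny, exposed residues, and hydrogen at 950 °C strongly favours releasing cadmium, which boils at 767 °C. Mercury has already left during ashing. Calcium and iron essentially stay in the boat. A misleading difference would need the brown ash to retain perhaps a fifth more of the cadmium, which seems unlikely under those conditions.

What about elements that travel? Zinc is the main candidate, at roughly 100 to 300 ng per portion, with lead probably around a nanogram or less. Some could reach the trap, but even all that zinc is only a few nanomoles, and the trap is heated after every sample. Their main absorption lines, 213.9 nm for zinc and 217.0 and 283.3 nm for lead, are well away from yours. The bran's extra oil should burn off, with its products swept away before measurement. I don't see either creating much of a difference.

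I also consider the working range. The mercury difference is only 0.05 ng, so I would want blank scatter around 0.005 ng or less for a tidy ratio, and cadmium standards that bracket 1 ng. Your planned blanks and standards cover those checks.

I expect matching cadmium readings, both near 100 µg/kg, and a blank-corrected mercury signal about twice as high in the brown rice, giving about 10 versus 5 µg/kg. The polished mercury result will probably be the noisiest, but the mineral difference should not materially distort the comparison.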